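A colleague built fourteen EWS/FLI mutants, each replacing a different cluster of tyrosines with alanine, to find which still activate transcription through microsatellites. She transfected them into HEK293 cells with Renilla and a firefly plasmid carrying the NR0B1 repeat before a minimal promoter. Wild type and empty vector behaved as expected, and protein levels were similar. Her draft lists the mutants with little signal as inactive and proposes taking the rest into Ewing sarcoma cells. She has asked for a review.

Retest all fourteen mutants on the native NR0B1 promoter alongside the isolated repeat before labeling any of them inactive. A weakened EWS domain can barely activate the repeat alone yet perform like wild type when that repeat has its natural surroundings. Her controls cannot expose this, because wild type works in both settings. Advancing only the current hits would discard any such mutants.

First, she should clone about 1.6 kb of the promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. The isolated construct must carry the same repeat allele. Repeat-free versions of both are a useful precaution. Merely changing the length of the isolated repeat is no substitute for native context.

Next, she should run every mutant on both designs with wild type, empty vector and an EWS-domain deletion, again at comparable protein levels. For each reporter, fold induction F is firefly/Renilla divided by the empty-vector ratio, and relative activity is (F_mutant − 1)/(F_wild-type − 1). Replicate variation in the deletion control sets the inactive range. The two scores must not be averaged.

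The draft then needs three classes. Mutants that work on both reporters are active, those that work on one are context-dependent, and those that fail both are inactive in these assays. She should credit the microsatellite only where deleting it reduces induction.

Finally, a strong native-promoter signal can overstate function. She should deplete endogenous EWS/FLI in sarcoma cells and rescue with representatives of every class, including negatives. Using RNA sequencing, she can compare the fraction of targets rescued and the size and direction of changes with wild-type rescue, which is itself incomplete. Colony formation needs its own test.

The discrepancy is established for only one mutant at one promoter, so her paired reporters will have to show whether it affects this panel.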